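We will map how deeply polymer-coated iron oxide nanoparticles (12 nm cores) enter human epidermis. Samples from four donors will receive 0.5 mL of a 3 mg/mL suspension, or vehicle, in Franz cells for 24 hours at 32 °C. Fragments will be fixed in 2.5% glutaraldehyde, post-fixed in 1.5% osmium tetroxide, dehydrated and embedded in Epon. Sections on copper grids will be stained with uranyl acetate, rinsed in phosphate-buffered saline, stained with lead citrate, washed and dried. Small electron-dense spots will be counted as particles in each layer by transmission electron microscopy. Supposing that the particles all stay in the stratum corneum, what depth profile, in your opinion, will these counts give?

The counts will track nanoparticles only if other dense spots are rare or can be subtracted reliably. Melanosomes and keratohyalin are mostly much larger than 12 nm, while ribosomes are less dense and less sharply outlined, so tissue structures should add a manageable background.

The staining sequence is a much larger concern. Uranyl ions form highly insoluble uranyl phosphate, so rinsing a freshly stained section in phosphate-buffered saline will deposit precipitate on it. Phosphate carried into the lead citrate can then add insoluble lead salts, and the final wash will remove neither reliably. These deposits range from fine grains to large clumps, overlapping in appearance with single cores and aggregates. Because they form after sectioning, they can appear in any layer. They would need to be very sparse to be harmless where the true count is zero, and this sequence is likely to make them abundant.

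Vehicle sections will reveal the problem, but subtracting their counts will not dependably correct it. Treated and vehicle sections sit on different grids, with different carryover of stain and buffer, so their backgrounds need not match. A chance excess on treated grids could pass for penetration, while heavy deposits could bury a small real signal.

Even with every particle confined to the stratum corneum, the counts will therefore probably show spots throughout the granular, spinous and basal layers, falsely suggesting deep penetration. The likely profile is a patchy background with little true dependence on depth, plus an excess at the surface if the real particles are numerous enough. The saline rinse should be replaced with thorough rinses in carbon dioxide-free distilled water. Better still, counts should come from sections without uranyl or lead staining, where iron oxide cores remain visible. Vehicle tissue and bare resin should be checked for spots, and iron confirmed in deep candidates by X-ray microanalysis or electron energy-loss spectroscopy.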